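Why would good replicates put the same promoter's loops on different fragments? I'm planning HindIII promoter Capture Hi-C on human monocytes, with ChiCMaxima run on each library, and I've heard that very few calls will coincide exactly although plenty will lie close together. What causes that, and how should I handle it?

Your caller stands out: ChiCMaxima gives under 10% exact agreement, against roughly half for GOTHiC, though agreeing more doesn't establish better loops. Sparse sampling of ligation products probably contributes, and many near misses are probably one loop placed differently.

Strict overlap thus undercounts reproducibility. Accepting same-bait partners within 20 kb repairs this partly, while blurring neighbouring enhancers together. Findings vary across labs, so compare your gain with that from shuffled calls having the same per-bait counts and distance distribution. If yours is clearly larger, shrink to the tightest window keeping most of it. Otherwise, match exactly.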